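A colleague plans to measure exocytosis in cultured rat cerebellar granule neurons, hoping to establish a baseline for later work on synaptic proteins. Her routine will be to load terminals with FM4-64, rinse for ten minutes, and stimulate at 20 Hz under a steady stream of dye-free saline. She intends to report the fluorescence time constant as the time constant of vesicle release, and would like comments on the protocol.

The protocol needs a test of whether released dye clears quickly enough. In mouse hippocampal cultures at 20 Hz and room temperature, adding the scavenger Captisol makes FM4-64 destain faster, so flow alone can leave the signal lagging behind release. The support is a qualitative difference between curves, and not every lab gets the same result. Whether granule neurons need scavenger is an open question.

She should interleave four conditions using her own stimulus and temperature: FM4-64 loaded at 15 μM and FM2-10 loaded at 100 μM, each with and without 1 mM Captisol. The Captisol must flow during destaining as well as the rinse. FM2-10, imaged with its own filters, is the benchmark because it leaves membranes much more readily.

She can then compare fractional loss per second. If FM2-10 remains ahead with Captisol, clearance needs improving. If both dyes accelerate, she should check release with pHluorin. Four matching rates would justify her present routine. If only FM4-64 accelerates, reaching the FM2-10 rate, she should adopt Captisol for all destaining.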